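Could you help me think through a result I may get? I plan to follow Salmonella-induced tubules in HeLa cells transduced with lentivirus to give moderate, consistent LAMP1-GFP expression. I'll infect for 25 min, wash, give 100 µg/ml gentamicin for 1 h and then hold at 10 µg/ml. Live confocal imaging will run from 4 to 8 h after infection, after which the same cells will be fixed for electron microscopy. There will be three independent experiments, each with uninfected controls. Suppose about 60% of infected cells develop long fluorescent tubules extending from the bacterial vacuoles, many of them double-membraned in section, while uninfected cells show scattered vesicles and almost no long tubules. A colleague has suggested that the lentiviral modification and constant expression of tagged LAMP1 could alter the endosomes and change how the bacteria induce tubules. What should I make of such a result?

Let's follow the label from its source to that 60%. The lentivirus integrates, and the cell makes LAMP1-GFP. The vector doesn't replicate, and any response to transduction should have faded in an established culture. Insertion sites could affect individual cells, but are unlikely to give a whole population an infection-dependent phenotype.

The protein then travels through the Golgi, partly via the surface, to late endosomes and lysosomes. Here your colleague has a fair point, because heavy expression can spill onto the plasma membrane and enlarge or cluster endosomes. To explain our result, though, it would have to create long tubules or strongly prime cells to make them. We have moderate expression, and uninfected cells carrying the same construct show scattered vesicles. That control can't exclude an effect that appears only during infection, but Salmonella also makes these tubules in unmodified HeLa cells, where endogenous LAMP1 marks them. A modest shift in frequency is the most we would reasonably expect.

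Next, the labelled membrane joins the vacuole and is drawn along microtubules under the control of SPI-2 effectors. Our 4 to 8 h window suits that process, and gentamicin suppresses extracellular bacteria. We leave out tubules lacking LAMP1, and some infected cells will have cytosolic or inactive bacteria, so a figure below 100% is natural.

Finally, we fix and section. Could GFP stick membranes together, or processing create a double outline? Tag-driven stacking generally needs high expression and should also show in uninfected cells. Processing is unlikely to build two continuous membranes along many tubules that we have already watched alive.

We should read these as genuine Salmonella-induced filaments, many with the double membrane expected of mature ones, in about 60% of infected cells under these conditions. If that exact percentage matters, we can compare it with LAMP1 immunostaining in identically fixed parental and transduced cells, but the conclusion stands without it.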